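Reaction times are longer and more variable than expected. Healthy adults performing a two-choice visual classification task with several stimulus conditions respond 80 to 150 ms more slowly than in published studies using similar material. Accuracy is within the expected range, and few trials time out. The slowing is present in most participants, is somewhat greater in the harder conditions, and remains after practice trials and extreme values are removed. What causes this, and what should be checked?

The likeliest cause is that participants are responding more cautiously than those in the published studies, possibly with some equipment delay on top. Caution lengthens and spreads reaction times, especially in hard conditions, and may barely improve accuracy that is already high. Equipment lag adds about the same amount to every condition.

To separate them, compare the fastest and slowest responses with published distributions, where available. A similar shift at the 10th and 90th percentiles suggests a fixed delay, while a growing gap suggests caution or harder stimuli.

The quickest direct test is to rerun a few people with instructions stressing speed, 30 to 50 practice trials and reaction time feedback after each block. Match the original deadline and foreperiod, and keep fingers resting on the keys. If the gap closes with little loss of accuracy, keep that procedure. If accuracy falls sharply, check stimulus size, contrast and duration against the originals.

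Also confirm that the clock starts on the screen flip, with images preloaded. A photodiode or 240 frames/s video of the screen and key will reveal lag, which a wired response device and disabling display processing usually reduce.

If a gap remains, check that the papers used comparable ages, trimming and summaries, since means typically exceed medians. A constant offset rarely harms comparisons between conditions.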